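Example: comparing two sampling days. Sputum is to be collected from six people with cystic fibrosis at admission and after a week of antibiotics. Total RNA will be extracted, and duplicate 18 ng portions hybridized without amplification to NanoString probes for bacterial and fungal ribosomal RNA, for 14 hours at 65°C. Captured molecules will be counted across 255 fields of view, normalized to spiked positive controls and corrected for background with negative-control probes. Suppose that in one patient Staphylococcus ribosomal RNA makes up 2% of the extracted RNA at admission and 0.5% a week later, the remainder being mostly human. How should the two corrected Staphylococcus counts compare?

Let's follow the Staphylococcus RNA from the tube to the count. The percentages describe RNA already extracted, so lysis losses are behind us. Our 18 ng portions contain 0.36 ng at admission and 0.09 ng a week later. The human RNA finds no matching probes and washes away.

Next, each target must bind a capture probe and a reporter. Could we run short of probes? If the targeted subunit makes up about a third of the rRNA, we have roughly a hundred million molecules at admission, or several picomolar in the hybridization. Probes are typically supplied at tens of picomolar or more. The margin is not huge, but severe flattening would require the target to approach the probe concentration, so we expect only mild compression. Some targets stay folded or unbound, and others are lost in purification, but the same sequence should lose a similar fraction on both days.

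The surviving complexes are then stretched on the surface and imaged, where overlapping barcodes are discarded. With this much target, the admission lane could be crowded. However, overlap also removes positive-control barcodes in that lane, so normalization largely restores the ratio unless the lane is badly overloaded. The spikes would not correct depletion of the Staphylococcus probes themselves. Finally, background subtraction removes a negligible amount from signals this strong.

We should therefore expect the corrected admission count to be about four times the count a week later, a fall of roughly 75%, or slightly less if there is some compression. If the admission lane is flagged for high binding density, we can rerun both samples at a tenfold dilution. The result describes Staphylococcus rRNA as a share of extracted RNA, so it need not mean fourfold fewer bacteria per millilitre of sputum.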